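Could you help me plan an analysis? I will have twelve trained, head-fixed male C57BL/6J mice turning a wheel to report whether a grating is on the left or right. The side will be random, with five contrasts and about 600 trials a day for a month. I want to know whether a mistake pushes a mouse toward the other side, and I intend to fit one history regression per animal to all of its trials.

Keep that fit, but expect it to show repeated errors, probably because mice lapse into ignoring the stimulus and favouring one side. Engaged trials lean toward switching, so separate them before interpreting anything.

Regress rightward choice logistically on bias, contrast and seven lags each of rewarded and unrewarded choices, coded +1 for right, −1 for left and zero for the other outcome. Negative error weights mean switching.

One workable way to separate trials is a GLM-HMM, a hidden Markov model with a logistic choice rule per state. Give it stimulus and bias inputs, initialise it repeatedly, and compare one to four states on held-out sessions. Identify engagement by a steep psychometric curve. Assign trials at a posterior of 0.8, checking nearby values, and refit within states, sorting current and past trials by state while preserving their original lags.

Splitting could itself create switching, so run everything on simulated mice that change state but ignore history. Report pooled and state-specific weights together, and claim switching only if it exceeds the simulated amount.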